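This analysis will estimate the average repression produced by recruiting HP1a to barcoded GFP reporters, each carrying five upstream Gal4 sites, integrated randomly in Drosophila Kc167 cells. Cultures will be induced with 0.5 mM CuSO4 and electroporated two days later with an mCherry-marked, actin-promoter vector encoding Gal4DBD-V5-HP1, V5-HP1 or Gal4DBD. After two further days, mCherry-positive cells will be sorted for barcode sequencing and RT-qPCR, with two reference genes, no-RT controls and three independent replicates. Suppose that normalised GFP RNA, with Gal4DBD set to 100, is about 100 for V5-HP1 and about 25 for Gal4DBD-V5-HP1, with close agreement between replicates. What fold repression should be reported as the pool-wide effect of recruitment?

The relevant comparison is the fusion against Gal4DBD alone, since both occupy the Gal4 sites and both samples go through the same induction, electroporation and sorting. Free V5-HP1 also gives about 100, so extra HP1 has little effect unless it is recruited. The agreement between these controls also makes it unlikely that Gal4DBD activates the reporter and inflates the denominator, because V5-HP1 would have to raise expression by a matching amount.

One possible concern is GFP RNA made during the two days of induction before the fusion arrived. To account for the whole remaining signal, a quarter of that RNA would have to persist after two days, requiring an effective half-life of roughly a day, including dilution by growth. With a more ordinary half-life of several hours, little would remain, even allowing time for the fusion to accumulate. Any carryover would make the measured repression somewhat conservative, and the value remains valid for this time point.

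The other consideration is that bulk RT-qPCR weights each integration by its expression and abundance, so bright reporters contribute most. This could differ from the median across integrations if bright and dim reporters respond differently. It is nevertheless the appropriate measure of the pool's total output, and your barcode data will describe the individual sites separately.

Report about fourfold repression, calculated as 100/25, or a 75% reduction in GFP RNA relative to Gal4DBD. Describe it as the pool-wide effect of HP1 recruitment in mCherry-positive cells two days after electroporation, and note that untethered HP1 had no appreciable effect.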